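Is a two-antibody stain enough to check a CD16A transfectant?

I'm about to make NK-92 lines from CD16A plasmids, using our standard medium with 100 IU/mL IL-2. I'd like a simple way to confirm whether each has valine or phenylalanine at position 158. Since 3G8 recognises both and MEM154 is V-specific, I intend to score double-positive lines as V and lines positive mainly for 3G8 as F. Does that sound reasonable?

That rule can score your V lines as F. In this system, cells expressing V can be plainly 3G8-positive while reaching at most five or six times the isotype signal with MEM154, which discriminates poorly between the variants. The antibody does work for typing fresh donor NK cells. The difference is thought to come from the transfectants having far less receptor.

Get the variant by sequencing your construct or the line's cDNA. Look at residue 158, numbered 176 with the leader included. Run known genotypes alongside, and for cDNA make sure nothing amplifies when you omit template or reverse transcriptase. Then use 3G8 to show that the protein is on the surface.

If you really want a flow assay, test it first on sequence-confirmed V and F NK-92 lines, with titrated antibodies and isotypes, at comparable 3G8 brightness. There is no guarantee that they will resolve. If they do so consistently, you can type single-variant lines at that expression level. Otherwise, or without those controls, disregard weak MEM154 staining and go by the sequence.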